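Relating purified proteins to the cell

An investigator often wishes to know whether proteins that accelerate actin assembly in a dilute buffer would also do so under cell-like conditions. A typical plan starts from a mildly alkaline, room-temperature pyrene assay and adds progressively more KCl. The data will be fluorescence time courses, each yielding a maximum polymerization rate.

Temperature, pH and salt should be chosen as a set, because increasing salt by itself can make capable proteins look inactive. Activated talin and vinculin illustrate this. Their nucleation is gone by 75 mM KCl at 20 °C and pH 7.8, whereas at 37 °C and pH 7.0 they strongly stimulate polymerization even in 100 mM. The cause of this recovery is unknown.

A suitable buffer for 37 °C contains 5 mM Tris at pH 7.0, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Titrate it at the working temperature, since warming lowers the pH of Tris. Alongside it, run an activity control in 25 mM KCl at 20 °C and pH 7.8. Within each condition, compare actin alone, with each protein and with the combination. If both conditions are negative, examine the preparation and its activation.

Recovery is not established for other regulators or above 100 mM KCl, so each system needs its own test. Continue in the warm condition if stimulation returns, and otherwise report it as detected only in low salt.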